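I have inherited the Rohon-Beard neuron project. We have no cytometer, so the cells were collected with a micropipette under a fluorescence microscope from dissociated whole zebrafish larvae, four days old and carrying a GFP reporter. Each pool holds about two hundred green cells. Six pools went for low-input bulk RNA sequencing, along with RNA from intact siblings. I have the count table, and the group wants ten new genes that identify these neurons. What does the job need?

A very abundant transcript exclusive to one cell type reports how much that type was concentrated, whether or not we wanted it. Its enrichment is about (s·x + b)/(r·x + b), where s and r are the type's shares of picked and reference RNA, x is expression within it, and b is my pseudocount. Huge x gives nearly s/r, while modest x is pulled towards one. A few pancreatic cells could therefore beat my neurons, whose genes are often shared with the brain.

Picking by eye is no protection. Digestive cells can glow through autofluorescence or faint reporter activity, and we would pick them into every pool. So I cannot just hand over the top ten.

First I will label the leading genes by organ. A block of digestive enzymes means suspected carryover, and I will also flag anything that rises and falls with that block across the pools.

Next, and most important, I will find the known, restricted Rohon-Beard markers in the ranking. If they sit a couple of hundred places down, I will search at least that far. Weak enrichment of a widely expressed gene will not mean the neurons lack it.

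Candidates from that whole span go to in situ hybridization in intact larvae, since qPCR on our pools would repeat any contamination. Many may be inconclusive, so I need well over ten probes. Stress-like genes get checked before I drop them.

Before collecting again, I will apply our picking criteria to nontransgenic siblings. Their frequency of green cells divided by the transgenic frequency estimates the autofluorescent share, and an appreciable share calls for stricter criteria. I will also image the viscera and test a pilot pool for elastase, trypsin and chymotrypsinogen by qPCR. Enrichment means removing the viscera or adding a second label. These precautions are unproven, so I will repeat the qPCR afterwards.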